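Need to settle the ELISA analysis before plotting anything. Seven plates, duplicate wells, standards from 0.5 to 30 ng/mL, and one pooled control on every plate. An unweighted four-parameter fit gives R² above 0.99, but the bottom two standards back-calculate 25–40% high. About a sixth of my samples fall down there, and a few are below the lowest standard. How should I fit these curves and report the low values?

Refit each plate with a weighted four-parameter logistic, starting with 1/Y² weights. ELISA scatter usually grows with signal, so an unweighted fit favours the top standards and can miss the bottom badly while R² stays above 0.99. Fit the individual wells without blank subtraction, since values near zero get extreme weights, and include the zero standard if your software allows it.

Judge the fit by back-calculation, aiming for 80 to 120% recovery and duplicate CVs within 20%, relaxed to 75 to 125% and 25% at the ends. If bias persists, compare 1/Y weighting, then a five-parameter fit if the residuals suggest asymmetry. Use the same model and weighting for all seven plates. If nothing fixes it, suspect the dilution series or background.

Set the lower limit of quantification (LLOQ) at the lowest standard that passes consistently across plates. Weighting may well rescue 0.5 ng/mL, but otherwise raise the limit. Estimate the detection limit separately, as the concentration corresponding to the mean blank plus three standard deviations. Report values between the limits as detected but below the LLOQ, and anything lower as not detected. Apply these limits before multiplying by dilution factors, and don't report extrapolated values as measurements.

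Then check the pooled control. A between-plate CV within about 15 to 20% is fine, and I'd investigate or rerun an outlying plate instead of rescaling to one control. Unless the pool is low, it says little about the bottom of the curve.

Keep the low samples in the analysis, because dropping them or entering zero biases the results. If only a few remain below the LLOQ, substituting half the limit is usually tolerable with a sensitivity check. If it is still near a sixth, use censored (Tobit) regression on log concentrations, or a rank test with them tied lowest. Plot them as open symbols on a marked LLOQ line and give the number per group. Any that were diluted are worth rerunning more concentrated.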